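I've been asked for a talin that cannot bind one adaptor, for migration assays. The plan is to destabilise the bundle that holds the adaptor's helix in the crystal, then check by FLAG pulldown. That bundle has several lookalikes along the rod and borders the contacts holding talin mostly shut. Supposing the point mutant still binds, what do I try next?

My instinct is to delete the bundle, but I would be removing something that may also restrain its surroundings. Whenever a part does that, the intact system understates what the other parts can do.

Enhancers teach this logic. Mutate the sites for a factor that blocks a repressor, and expression vanishes because the repressor is freed. The result reflects what was released.

Here I might release other bundles. A harsher mutation could then give my migration assay a stronger binder labelled as a null.

Destabilising or deleting a proven site can push recovery above wild type, probably by uncovering more binding than it removes. So I'll regard wild type as a possibly masked baseline and turn to the adaptor, changing the most buried hydrophobic residues of its helix to alanine. I'll test that against both talins in three experiments, normalised to captured bait. If binding falls to the tag-only background, the adaptor mutant becomes my migration tool.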